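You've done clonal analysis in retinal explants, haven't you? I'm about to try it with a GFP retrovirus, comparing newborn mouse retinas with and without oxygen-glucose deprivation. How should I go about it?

I haven't done bench work myself, but I'd label before deprivation so both groups start with comparable clones.

1. Flatten P0 retinas on filters, ganglion side down, and add about 5 µl of virus. Pilot tenfold dilutions, aiming for 20 or fewer well-separated clones each.
2. After 24 hours, give one retina per pup deoxygenated, glucose-free medium under 95% nitrogen and 5% CO2, piloting 15 to 60 minutes. Give its partner matched normal washes.
3. Fix at 10 to 14 days, stain for GFP and take whole-mount confocal stacks.
4. Score clone number, size and composition blind, paired by pup.

Keep single-cell clones, which are common at this age. Stain spare explants for cleaved caspase-3 a day after deprivation, since death can mimic reduced proliferation.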